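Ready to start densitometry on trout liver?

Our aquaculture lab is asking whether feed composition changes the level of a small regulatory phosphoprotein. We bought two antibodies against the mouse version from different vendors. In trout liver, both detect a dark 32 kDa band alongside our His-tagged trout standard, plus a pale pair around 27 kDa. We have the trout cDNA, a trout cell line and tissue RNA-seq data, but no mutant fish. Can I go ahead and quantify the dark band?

Going ahead now could give you the dietary response of an entirely different protein. If the vendors immunized with overlapping sequences, both antibodies may bind the same plentiful liver protein. Meanwhile, the tag may make your standard run misleadingly high. That leaves the pale pair very much in contention.

Work through all three bands:

1. Align the immunogens with the trout protein, and add an antibody to a separate, conserved region.
2. Put empty vector, tagged cDNA and tag-free cDNA into your cells. Detect with an antibody to the protein, and take the tag-free product as your size guide.
3. Use the RNA-seq data to pick a high-expressing tissue to run beside liver. Phosphate-affinity enrichment can help if the signal remains weak.
4. Most importantly, knock the gene down in your cells, provided they show the same bands. Confirm depletion by qPCR, then compare equal loads against control cells with each antibody.

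Quantify whatever drops with knockdown, is seen through both regions and fits the tag-free position. Being lower and paler proves nothing by itself. If both members of the pair qualify, mass spectrometry of each purified band can test whether phosphorylation distinguishes them.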